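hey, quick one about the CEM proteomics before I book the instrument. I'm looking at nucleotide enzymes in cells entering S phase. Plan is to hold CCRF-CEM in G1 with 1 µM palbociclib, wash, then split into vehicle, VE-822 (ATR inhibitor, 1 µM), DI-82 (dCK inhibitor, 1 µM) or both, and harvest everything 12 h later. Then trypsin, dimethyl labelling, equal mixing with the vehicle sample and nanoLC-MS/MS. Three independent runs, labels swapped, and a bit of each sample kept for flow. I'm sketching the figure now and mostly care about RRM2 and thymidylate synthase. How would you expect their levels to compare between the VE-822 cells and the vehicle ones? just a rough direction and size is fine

Both enzymes are E2F targets, so they should build up as your cells leave G1. ATR–CHK1 signalling helps sustain that transcription and also protects RRM2 from CDK-driven degradation. VE-822 should therefore blunt their accumulation, although 12 hours gives limited time for a large gap to open, particularly for the fairly stable thymidylate synthase.

I did wonder whether palbociclib could create the difference, since the arrest lowers E2F targets and release can bring some replication stress. But both arms come from the same arrested, washed population, so the shared rebound largely cancels. It could affect the size of the response, but is unlikely to reverse it. Slower S-phase progression with VE-822 could also contribute, and your flow samples will show whether the two populations differ enough for that to matter.

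I'd sketch both as modestly lower with VE-822. As rough estimates, put RRM2 at 0.7 to 0.8 of vehicle and thymidylate synthase at 0.8 to 0.9, with the latter change less certain. That's about −0.2 to −0.5 on a log2 axis. Your design suits that comparison, so go ahead and book the instrument.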